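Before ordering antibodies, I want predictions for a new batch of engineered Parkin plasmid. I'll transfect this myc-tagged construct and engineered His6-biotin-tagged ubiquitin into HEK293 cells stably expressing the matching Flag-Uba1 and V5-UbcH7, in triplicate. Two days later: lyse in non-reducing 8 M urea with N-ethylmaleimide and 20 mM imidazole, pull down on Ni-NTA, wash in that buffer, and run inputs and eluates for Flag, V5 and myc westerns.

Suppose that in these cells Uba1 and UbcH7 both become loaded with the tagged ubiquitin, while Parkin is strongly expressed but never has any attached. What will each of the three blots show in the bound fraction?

Let's follow the tagged ubiquitin, since it is our handle on everything else. In the cell, some stays free, some sits on the catalytic cysteine of Uba1, and some passes to the catalytic cysteine of UbcH7. Both links are covalent thioesters, and by our assumption none reaches Parkin.

At lysis, could we lose those links? Thioesters are vulnerable to thiols, high pH and heat, but urea unfolds the enzymes that would discharge them, NEM caps free thiols, and we have added no reductant. We would need nearly complete hydrolysis to erase the bands, which is unlikely with prompt, unheated handling near neutral pH. On the resin, the His6 tag works while unfolded, so loaded Uba1 and UbcH7 stay bound and their unloaded forms flow through. Free tagged ubiquitin binds too, but none of our three antibodies sees it.

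Could Parkin come along anyway? Urea disrupts any noncovalent contact with loaded UbcH7, and NEM prevents new disulfides from tethering it to a captured protein. Parkin is abundant and rich in metal-binding residues, so we might also worry about direct binding to nickel. However, its cysteines will be largely alkylated, and its scattered histidines compete poorly with 20 mM imidazole through repeated washes. That could leave a trace on a long exposure, but hardly a convincing band.

Finally, we elute and load the gel. Reducing sample buffer can now cleave the thioesters, but capture has already happened, so this changes only where the bands run.

We therefore expect the bound fraction to be Flag-positive, V5-positive and essentially myc-negative, with all three present in the inputs, including strong Parkin near 52 kDa. After reduction, Uba1 should run at roughly 120 kDa and UbcH7 at roughly 20 kDa. With gentle non-reducing preparation, each should run higher by the mass of the tagged ubiquitin, perhaps with some unshifted protein released after capture.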